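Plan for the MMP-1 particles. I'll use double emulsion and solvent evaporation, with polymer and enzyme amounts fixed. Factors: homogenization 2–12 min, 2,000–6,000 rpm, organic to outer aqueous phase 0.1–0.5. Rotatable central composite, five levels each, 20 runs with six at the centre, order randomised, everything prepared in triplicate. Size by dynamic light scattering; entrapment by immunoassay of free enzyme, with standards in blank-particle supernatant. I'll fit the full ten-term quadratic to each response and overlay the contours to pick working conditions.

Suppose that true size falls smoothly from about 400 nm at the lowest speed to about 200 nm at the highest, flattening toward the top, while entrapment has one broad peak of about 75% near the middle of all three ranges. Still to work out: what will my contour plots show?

The twenty runs contain only fifteen distinct conditions, and I'm fitting ten coefficients. That sounds tight, but it leaves five degrees of freedom for lack of fit, and the six centre runs supply five for pure error. Triplicate preparations steady each mean. A quadratic would mislead me if the response had a cliff, a narrow spike or several peaks, or if I extrapolated beyond the design. Here both responses are smooth, and the useful region lies near the centre, where prediction is well supported.

The one mismatch is that a parabola cannot flatten into a lasting plateau. It may put a shallow minimum near the highest speeds, with a slight upturn beyond. For a gradual 200 nm decline, I'd expect errors of roughly 10–20 nm, comparable to batch variation and too small to change my choice. I'll read that end as diminishing returns. A single broad entrapment peak is just the shape a quadratic describes well.

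The plots should therefore reproduce the real behaviour. Size contours will form bands running across the speed axis, from about 400 nm at 2,000 rpm to about 200 nm at 6,000 rpm. They will be closely spaced at low speed and spread out toward the top. Speed will have a negative linear coefficient and a positive squared one, and the bands will tilt only as far as time or phase ratio also affects size.

Entrapment contours will form closed, roughly elliptical rings around a maximum near 75%, at approximately 7 minutes, 4,000 rpm and a ratio of 0.3. All three squared terms will be negative.

The overlay should give a comfortable working window at central time and ratio, with speed at or a little above the middle, roughly 4,000–5,000 rpm. There I expect particles in the low to middle 200s of nanometres with entrapment around 70–75%, and that is where I'll make the working batches.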